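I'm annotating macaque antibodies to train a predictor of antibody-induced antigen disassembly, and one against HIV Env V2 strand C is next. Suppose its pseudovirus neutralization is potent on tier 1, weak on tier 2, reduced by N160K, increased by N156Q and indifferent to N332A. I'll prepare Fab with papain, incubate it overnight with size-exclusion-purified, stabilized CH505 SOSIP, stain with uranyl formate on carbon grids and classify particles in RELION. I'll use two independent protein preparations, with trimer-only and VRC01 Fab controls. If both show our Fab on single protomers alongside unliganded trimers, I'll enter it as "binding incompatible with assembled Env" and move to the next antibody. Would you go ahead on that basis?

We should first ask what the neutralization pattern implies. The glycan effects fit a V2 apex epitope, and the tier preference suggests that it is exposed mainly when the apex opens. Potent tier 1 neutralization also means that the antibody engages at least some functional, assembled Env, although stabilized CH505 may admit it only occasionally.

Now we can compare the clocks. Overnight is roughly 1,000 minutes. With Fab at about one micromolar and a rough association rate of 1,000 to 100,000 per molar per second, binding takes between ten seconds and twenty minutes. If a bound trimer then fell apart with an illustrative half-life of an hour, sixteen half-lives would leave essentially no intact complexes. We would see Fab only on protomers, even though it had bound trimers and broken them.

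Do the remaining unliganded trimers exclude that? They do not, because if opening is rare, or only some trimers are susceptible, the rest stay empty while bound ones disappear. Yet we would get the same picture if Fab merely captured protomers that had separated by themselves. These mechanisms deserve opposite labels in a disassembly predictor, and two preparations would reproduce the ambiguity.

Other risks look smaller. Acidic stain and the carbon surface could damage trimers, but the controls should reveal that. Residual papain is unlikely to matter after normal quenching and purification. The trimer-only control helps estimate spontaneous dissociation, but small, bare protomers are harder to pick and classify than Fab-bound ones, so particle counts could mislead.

But are breakage and passive capture the whole story? The label claims that no assembled Env can carry this Fab, so we must ask whether we have offered it a trimer it could bind. Opening is different from falling apart: protomers can swing outward and uncover V2 while staying together. The tier 1 potency suggests that this antibody uses such a state, which stabilized CH505 is built to resist. It could therefore leave these trimers empty, collect stray protomers, and still sit stably on an open spike. VRC01 binds closed Env and cannot test this, and shorter incubations with the same trimer could be just as empty. The gain in neutralization with N156Q points to a better antigen, since losing that glycan probably loosens the apex.

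We should withhold the label and first image the Fab with stabilized CH505 N156Q beside the parent, keeping N160 because its loss weakens neutralization. The mutation could itself harm folding, so we should confirm intact trimers by EM before adding Fab. Fab-bound intact trimers would refute the label, while another negative would leave it unassigned, since this mutant may not open enough.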